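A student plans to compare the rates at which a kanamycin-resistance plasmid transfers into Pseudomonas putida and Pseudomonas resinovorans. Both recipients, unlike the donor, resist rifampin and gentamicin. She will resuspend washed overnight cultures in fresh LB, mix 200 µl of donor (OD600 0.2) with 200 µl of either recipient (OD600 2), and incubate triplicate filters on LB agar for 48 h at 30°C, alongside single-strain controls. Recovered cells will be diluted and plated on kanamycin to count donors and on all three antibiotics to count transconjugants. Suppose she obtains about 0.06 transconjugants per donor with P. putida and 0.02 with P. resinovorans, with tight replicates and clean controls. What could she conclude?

For these ratios to compare transfer rates, everything else that changes transconjugant and donor numbers must be similar in the two matings. Over 48 hours on LB agar, that is a demanding assumption. The cells have room for roughly four to six doublings, followed by a long spell in stationary phase. Early transconjugants multiply according to their own species' growth and the plasmid's cost in that host, and they can pass it on if it is self-transmissible. A threefold difference takes only about 1.6 extra doublings, which is well within reach.

Using the same donor does not make the denominator cancel, either. It starts outnumbered about ten to one by a different competitor on each filter. Pseudomonads differ in nutrient use and antagonism, and some P. putida strains kill neighbours by type VI secretion. If the donor ends up a third as abundant beside P. putida, identical transconjugant counts would give her entire result. Single-strain controls cannot reveal this, and it could be highly reproducible.

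The kanamycin plates also count transconjugants as donors, but that error is small. Correcting it changes 0.06 to about 0.064 and barely alters 0.02.

She can conclude that the plasmid enters both species and confers resistance, and that P. putida yields about three times as many transconjugants per surviving donor after 48 hours. She cannot conclude that transfer into P. putida is faster, since the true rates could be equal or even reversed. I would first have her compare the absolute donor and transconjugant counts already in hand. She should then run a short time course, perhaps at one, two and four hours, counting donors, recipients (on rifampin plus gentamicin) and transconjugants, with a time-zero sample to check for mating on the selection plates. If parental numbers stay comparable and transconjugants still accumulate faster in P. putida, she has evidence for a higher transfer rate.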